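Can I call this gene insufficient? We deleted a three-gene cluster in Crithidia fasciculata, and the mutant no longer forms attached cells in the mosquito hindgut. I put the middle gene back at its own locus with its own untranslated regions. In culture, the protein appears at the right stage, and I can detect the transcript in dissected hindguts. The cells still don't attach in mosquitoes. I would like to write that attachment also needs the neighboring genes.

Best answer: Not yet. A construct like yours can behave normally in culture and make RNA in the insect while yielding no detectable protein there. Trypanosomatids regulate expression largely after transcription.

Feed mosquitoes wild type, the deletion, your add-back and a line carrying the whole cluster in its original order and spacing. Dissect hindguts when wild type makes the protein, including a time before the lines diverge if it appears that early. Run immunofluorescence beside cultured add-back cells at identical settings, taking background from gut-derived deletion cells. Assign stages by shape, then compare brightness and the fraction of positive cells within each stage.

You can write "insufficient in this background" if the whole cluster rescues and your add-back matches its protein timing, location and level. If protein is missing from a stage that stains in controls, suspect the construct. If your cells never reach that stage, the absence could be either the cause or the result of their arrest. Without protein evidence from the gut, write that the construct did not rescue and sufficiency is unresolved.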